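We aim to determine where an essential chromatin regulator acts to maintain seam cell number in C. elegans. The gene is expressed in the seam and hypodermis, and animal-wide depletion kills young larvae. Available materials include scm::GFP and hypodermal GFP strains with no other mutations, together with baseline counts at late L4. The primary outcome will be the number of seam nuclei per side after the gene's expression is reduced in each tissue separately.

We will use tissue-specific hairpins in the existing backgrounds. Our working expectation is that a hypodermal hairpin will silence the hypodermis strongly and leave seam fluorescence visibly intact. Treating both tissues as depleted merely because RNAi is systemic could badly overstate seam knockdown and misplace the gene's site of action.

The hypodermal driver will be dpy-7syn1, in which two GATA sites are altered. The native promoter's weak activity in dividing seam cells creates an untested risk of direct silencing. The seam driver will be the first srf-3 intron joined to minimal pes-10.

Each cassette will contain, in order, the driver, an outron, a sense fragment, an intron spacer, the antisense fragment and the p10 3′UTR. Fragments will span a few hundred exonic base pairs without BpiI or Esp3I sites. One Golden Gate reaction will insert both orientations, using a separate entry site for each enzyme and non-palindromic overhangs.

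Both drivers will first be tested with a GFP hairpin against both reporters, with carriers recognized by a red co-marker. Exposures will be established per tissue on non-carrier siblings and held constant, as longer ones may saturate the spared tissue. We will report the proportions of animals with absent, reduced and unchanged signal. We anticipate complete loss in the targeted tissue in roughly half of carriers and strong reduction in about another third.

The primary analysis will compare seam counts between carriers of each gene-specific hairpin and their non-carrier siblings. A change without lethality or general defects will support a requirement in the targeted tissue.

Seam sparing has only qualitative support, so modest knockdown cannot be ruled out, and seam hairpin confinement is supported only indirectly. Because other laboratories report mixed outcomes, reporter controls will accompany every new promoter, array dose and stage. Dimming in the neighboring tissue will be reassessed in a sid-1 mutant, with restoration attributed to transport and persistence to probable promoter leakage.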